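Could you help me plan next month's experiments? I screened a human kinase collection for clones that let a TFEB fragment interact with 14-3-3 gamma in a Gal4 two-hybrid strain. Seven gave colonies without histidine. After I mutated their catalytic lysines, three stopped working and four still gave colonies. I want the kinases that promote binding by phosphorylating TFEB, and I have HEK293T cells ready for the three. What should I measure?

Plate enough cells for all seven. Many kinases bind 14-3-3, so a hit could hold your partners together while also phosphorylating TFEB. Its dead mutant could then give colonies and conceal the activity you want.

1. Repeat the yeast tests with an empty-prey control, removing only irreproducible or prey-independent hits. List phosphorylation as undetermined wherever the mutant works.
2. Check both forms of each kinase for 14-3-3 binding by co-immunoprecipitation. A positive makes bridging plausible and leaves phosphorylation open.
3. Transfect TFEB with active kinase, dead kinase or vector, confirming similar expression. Immunoprecipitate TFEB and divide its phosphoprotein stain signal by its total protein signal.
4. Capture TFEB from equivalent lysates on recombinant 14-3-3 beads, and divide bound by input.
5. Advance any kinase whose active form lifts both ratios above both controls by more than replicate scatter, however its mutant behaved in yeast. Call negatives "not detected", because the stain can miss a single site.

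Then titrate active and dead versions in a TFEB reporter assay, beginning with candidates that needed activity in yeast and do not bind 14-3-3.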